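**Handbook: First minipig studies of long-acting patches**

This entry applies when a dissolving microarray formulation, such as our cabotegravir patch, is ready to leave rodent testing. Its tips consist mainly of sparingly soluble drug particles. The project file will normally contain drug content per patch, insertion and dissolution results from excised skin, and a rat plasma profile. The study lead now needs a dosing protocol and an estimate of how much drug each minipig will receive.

1. **Establish wear time in living minipigs.** Pilot the final patch and dressing for 24 hours, 48 hours and one longer period. If you cannot run a pilot, build these arms into the main study. This step matters most because tips that disappear within hours on the bench can stay attached for days in the animal, possibly for lack of water. Reusing the rat schedule with a modest discount can overstate delivery twentyfold or more.

2. **Prepare a wide-ranging plasma assay.** Cover delivery from below 1% to about 60% of the load, because you cannot yet predict where it will fall.

3. **Inspect and assay everything removed.** Examine patches microscopically, and extract patches, dressings and skin wipes. Surviving tips with high residual drug mean that longer wear needs testing.

4. **Image insertion in the animal where possible.** Shallow penetration leaves similar remnants but needs a different remedy.

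5. **Collect plasma around removal.** Sample immediately beforehand, at short intervals afterward, daily through the first week, and weekly thereafter. A prompt fall suggests little depot. Even successful dosing may last only days to weeks where it lasted months in rats.

6. **Calculate absorption against intravenous data.** Use deconvolution or F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), with AUC denoting area under the plasma curve. Assay the application site as well, since deposited drug may remain unabsorbed.

7. **Label load minus residual as a maximum.** Subtraction counts every unrecovered loss as delivery and can make a failed application look useful.

8. **Fix the protocol at the shortest adequate, tolerated wear.** Require absent tips, a residual plateau and exposure that continues after removal, because together these indicate a depot.

The evidence behind the 48-hour starting point is narrow, and patch geometry may also contribute to species differences. Repeat these checks for each design. Soluble drugs, quick-release tips and human skin may need less time.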